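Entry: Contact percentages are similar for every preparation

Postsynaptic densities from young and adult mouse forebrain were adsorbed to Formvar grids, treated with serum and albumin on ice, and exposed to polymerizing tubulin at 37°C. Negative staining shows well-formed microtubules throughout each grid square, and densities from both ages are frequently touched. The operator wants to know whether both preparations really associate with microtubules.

Possible cause: The film may be holding the microtubules. Blocking on ice does not ensure a nonadhesive surface at 37°C, perhaps because warming reveals fresh sites. A warm buffer soak would not mask them. Regard the current percentages as potentially too high.

Remedy: Repeat the assay with a second block at 37°C. Step 4 matters most.

1. Let the sample adsorb for 10–15 minutes on ice.
2. Keeping it on ice, apply 10% normal goat serum with 1:100 protease inhibitor cocktail for 10 minutes, then 5% bovine serum albumin for 3 minutes. Make both in 20 mM Tris-buffered saline, pH 7.5.
3. Wash with cold tubulin buffer (80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).
4. Return the grid to 10% goat serum with inhibitors for 15 minutes at 37°C, then rinse briefly.
5. Place it on cold tubulin rich in microtubule-associated proteins, for example at 2 mg/mL, with 1 mM GTP and 5% glycerol. Move it to a humid chamber at 37°C.
6. Stop after about 5 minutes with 1% glutaraldehyde for 5 minutes at room temperature. Rinse and negatively stain.

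Verification: Omit the sample and count microtubules in random fields after no blocking, cold blocking, and blocking at both temperatures. Unblocked grids confirm that the tubulin polymerizes. Unless the twice-blocked film is nearly empty, increase the warm blocking time and check again.

Measure the remaining chance contact with identically blocked latex beads of comparable size. Image tubulin alone and set a size cutoff, starting near 200 nm, to exclude its mesh-like particles. Check densities exposed only to GTP for damage.

Limits: This remedy has largely qualitative support from a single system, and serum is not known to beat warm albumin. Validate other films separately. Contacts above background could reflect either capture or nucleation.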